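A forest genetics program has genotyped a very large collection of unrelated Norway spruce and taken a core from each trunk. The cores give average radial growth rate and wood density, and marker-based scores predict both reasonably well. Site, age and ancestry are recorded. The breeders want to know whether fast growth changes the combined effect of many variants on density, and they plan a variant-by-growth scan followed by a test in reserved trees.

The exposure here, growth, is a heritable trait of the same tree, so density could just as plausibly modify its genetics. Write growth as E and density as Y, and suppose only that reversed interaction exists:

E = h + c(g×Y) + noise,

where h and g are genetic values and c is a constant.

Scanning Y ~ G + E + G×E over variants G yields an additive score S_add and an interaction score S_int. Because E contains g×Y, S_int comes to track g. Hence S_int×E contains roughly g²×Y. Since g² is never negative, this product correlates with Y even though growth modifies nothing. The error lies in the coefficient, beyond the reach of robust standard errors or replication.

We therefore need a stand-in for E that lacks g×Y. An additive discovery scan, E ~ G, supplies one: the score S_E. Include covariates in both scans, standardize the scores, and test the product in the reserved trees:

Y ~ S_add + E + S_int + S_int×S_E + covariates.

The argument is symmetric, so repeat everything with the traits interchanged and correct for both tests. S_E captures only part of growth, which lowers power. If both tests are adequately powered, significance in just one supports that direction without proving causation.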